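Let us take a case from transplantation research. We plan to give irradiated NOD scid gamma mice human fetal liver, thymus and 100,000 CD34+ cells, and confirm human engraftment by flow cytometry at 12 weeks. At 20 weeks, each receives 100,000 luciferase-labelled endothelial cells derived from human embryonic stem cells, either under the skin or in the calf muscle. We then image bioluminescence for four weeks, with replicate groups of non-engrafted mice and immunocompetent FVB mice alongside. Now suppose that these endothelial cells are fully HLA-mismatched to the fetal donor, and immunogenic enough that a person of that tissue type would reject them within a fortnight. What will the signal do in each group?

Your camera reports living, luciferase-expressing cells that receive luciferin and oxygen. It cannot tell you why they disappear, and stem-cell-derived endothelial cells often die in large numbers after injection even without rejection. A falling signal therefore indicates rejection only if it falls faster than in non-engrafted mice at the same site. If the human immune system did nothing at all, those two curves would simply overlap.

That outcome is a real concern at 20 weeks. Human T cells in these mice have spent months exposed to mouse tissues, with poorly matched cytokine support, defective lymph nodes and limited human antigen-presenting cell function. They tend to lose their naive state and become chronically activated or hyporesponsive, sometimes alongside graft-versus-host disease. Flow cytometry at 12 weeks establishes that human cells are present, but says little about their function eight weeks later. Such mice can reject some allografts, so failure is not certain. However, clearing a small local graft requires effective priming, recruitment and killing, and even a partial defect could delay a fortnight's rejection beyond your imaging window. The FVB group cannot reveal this defect, because it tests an intact mouse response to a xenograft.

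I expect the FVB signal to fall to background within roughly one to two weeks. In non-engrafted NSG mice, it should decline as cells fail to establish but remain detectable for longer, probably through the four weeks. The humanized mice will most likely track the non-engrafted mice at both sites, with little or no additional loss, despite the full mismatch.

You should not read that persistence as low immunogenicity or tolerance. Before relying on the model, test T-cell responses to allogeneic stimulators at the time of grafting and include a graft known to provoke rejection. An earlier cohort, or NSG mice given fresh mature T cells with antigen-presenting cells, would help show whether the host is masking rejection.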